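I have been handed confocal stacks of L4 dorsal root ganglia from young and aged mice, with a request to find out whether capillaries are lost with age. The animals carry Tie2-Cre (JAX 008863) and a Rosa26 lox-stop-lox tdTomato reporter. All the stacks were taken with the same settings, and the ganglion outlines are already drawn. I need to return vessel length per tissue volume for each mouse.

Can I trace vessels from the red channel? That would be risky with constitutive Cdh5-Cre (JAX 033055), which also recombines in nearly all dorsal root ganglion neurons, probably during embryonic life. These mice carry Tie2-Cre, which spares those neurons, so ordinary tracing will do. I will code the files, apply one threshold, and keep the connected tubes, discarding labeled blood cells and macrophages as usual. Then I will skeletonize the network, divide its length by the sampled tissue volume, and compare ages using one value per mouse.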